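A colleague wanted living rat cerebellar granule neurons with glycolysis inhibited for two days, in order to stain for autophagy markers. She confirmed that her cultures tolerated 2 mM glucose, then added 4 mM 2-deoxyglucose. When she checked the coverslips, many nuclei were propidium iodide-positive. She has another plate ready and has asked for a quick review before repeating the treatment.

Most people would halve both sugars, hoping for equal competition with less toxicity. That may kill more neurons. At a constant ratio, survival can worsen as glucose drops, even to levels tolerated without inhibitor.

She should go upward, comparing 2/4, 5/10 and 10/20 mM glucose/inhibitor over 48 hours against glucose-matched mannitol controls. She should keep a mixture whose dead fraction matches its control across preparations, then verify that it lowers NADH/NAD+. The likeliest candidate is 10/20 mM, although the supporting evidence is slim and does not extend to granule neurons.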